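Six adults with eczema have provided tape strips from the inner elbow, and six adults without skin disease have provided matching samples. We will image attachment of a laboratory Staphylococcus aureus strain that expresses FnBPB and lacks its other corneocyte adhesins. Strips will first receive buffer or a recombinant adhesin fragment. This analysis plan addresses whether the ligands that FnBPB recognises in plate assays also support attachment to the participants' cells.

**Primary blocker.** We will use ClfB N2N3, which shares ligands with FnBPB. FnBPB promotes aggregation, so its own domain may recruit bacteria while masking host sites, leaving totals unchanged. Zinc-free buffer does not guarantee protection.

**Treatments.** Each participant's sample will be divided among buffer and 6 µM ClfB, FnBPB or nonbinding ClfA domain. After 40 minutes at room temperature and a wash, bacteria will be added for one hour at 37 °C. An FnBPB-negative strain will define background.

**Outcomes.** A blinded reader will score at least ten corneocytes per condition. Each participant's relative adherence, 100 × treated mean / buffer mean, will always be reported beside the proportion of bacteria in aggregates.

**Decision rules.** Reduction by ClfB without reduction by ClfA will support shared ligands. Steady totals with new aggregates will suggest bridging and leave ligand involvement open. Steady totals without aggregates will prompt an activity check and titration.

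**Limits.** Bridging is a hypothesis with little supporting evidence. Eczema cells expose extra corneodesmosin, so we will pilot all four treatments on them first. Because ClfB binds several proteins, inhibition cannot single one out.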